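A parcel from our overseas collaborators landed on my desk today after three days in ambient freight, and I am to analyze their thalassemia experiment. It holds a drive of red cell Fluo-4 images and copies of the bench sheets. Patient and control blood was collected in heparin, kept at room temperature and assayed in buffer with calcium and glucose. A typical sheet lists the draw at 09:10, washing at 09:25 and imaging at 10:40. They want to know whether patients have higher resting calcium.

Only fifteen minutes separate the draw from the wash, and the images were taken that same morning. The three days in freight happened to a hard drive.

I would distrust warm heparin if the blood itself had made that trip. Over a day or more, the cells would use up glucose, lose ATP and turn leaky, raising their apparent resting calcium. I would then want citrate-phosphate-dextrose-adenine (CPDA) at 4°C to preserve fuel and membranes, and I would check it against fresh blood, since not every lab finds the same protection. These cells had no time to run down, and heparin is perfectly suitable for a fresh baseline.

I can go ahead with the ordinary analysis. After confirming that loading and acquisition settings match, I will outline the cells, subtract background and summarize fluorescence for each donor. I will compare patients with controls using donors as the replicates, and inspect the distributions for a bright subpopulation. The answer will be in relative units, and I have no reason to request new blood or apply a storage correction.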